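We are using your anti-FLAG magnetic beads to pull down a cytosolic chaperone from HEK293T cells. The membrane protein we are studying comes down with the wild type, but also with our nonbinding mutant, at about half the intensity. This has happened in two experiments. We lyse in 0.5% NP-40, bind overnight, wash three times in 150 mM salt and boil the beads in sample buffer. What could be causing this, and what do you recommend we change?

The likeliest cause is nonspecific sticking of the membrane protein to the beads or bait, encouraged by overnight binding and then recovered by boiling. It may also bind after lysis, or the mutant may retain some activity.

To distinguish these, run wild type, mutant and a lysate containing your membrane protein but no FLAG bait, with these changes:

1. Clear the lysate at 20,000 g for 15 minutes, or ideally 100,000 g for 30 minutes, to remove aggregates.
2. Bind for one hour at 4 °C.
3. Wash five times with 0.1% NP-40 present, moving the beads to a fresh tube for the last wash. Try 300 mM salt if background persists.
4. Elute with 150 µg/ml 3xFLAG peptide for 30 minutes, which leaves most bead-bound background behind. Heat samples at only 37 to 50 °C, as membrane proteins can aggregate when boiled.

Blot the inputs too, and normalise to recovered bait.

Signal without bait means bead background, so use fewer beads and preclear with control beads. If that lane is clean but the mutant still binds, mix separately expressed bait and client lysates to test for binding after lysis. If that occurs, try detergent-free cytosol or crosslinking cells with DSP. Otherwise, suspect residual binding or pairing with the endogenous chaperone, and try a stronger mutant or knockout cells. If your mutant happens to be TRC40 L190D/I193D, try lysines at those positions, since the negatively charged groove may still accept a transmembrane segment with a central histidine.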